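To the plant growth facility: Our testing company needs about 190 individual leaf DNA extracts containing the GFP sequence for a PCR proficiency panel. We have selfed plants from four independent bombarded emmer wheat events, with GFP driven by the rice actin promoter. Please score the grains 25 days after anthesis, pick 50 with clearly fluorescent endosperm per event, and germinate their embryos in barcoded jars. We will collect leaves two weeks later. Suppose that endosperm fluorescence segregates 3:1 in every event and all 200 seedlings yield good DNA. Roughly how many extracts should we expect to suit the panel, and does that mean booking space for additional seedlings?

Fluorescence is being scored in endosperm, while the panel needs a DNA sequence in leaves grown from the embryo. These tissues come from separate fertilizations, so the estimate depends on whether they inherit the same alleles. In wheat, the egg and polar nuclei descend from one megaspore, and the two sperm descend from one microspore. Endosperm and embryo therefore differ in transgene dosage but agree on its presence. Fertilization by sperm from different pollen grains could break that agreement, but should be far too rare to consume your margin.

Maternal signal would matter if it made null grains look positive. However, the pericarp has the same genotype in every grain on a plant, so it would not generate clear 3:1 segregation, and neither would ordinary autofluorescence. That ratio fits one expressing locus per event, with tetraploid emmer inheriting it disomically. The null quarter is discarded at selection and must not be subtracted again. Of the chosen embryos, about one third will be homozygous and two thirds hemizygous, and both contain the target.

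Bombardment can leave rearranged or silent copies at other loci, but these would put GFP sequence into some rejected grains without removing it from the selected ones. Silencing in leaves is equally harmless, since PCR does not depend on expression. Chimerism in an original transformant would alter transmission frequency, yet each offspring still starts from a single zygote. Germination and extraction losses are excluded by your premise.

Expect essentially all 200 extracts to contain GFP and suit the panel, about ten more than you need. I am highly confident of this under your assumptions. Proceed with 50 fluorescent grains per event, and book no additional space.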